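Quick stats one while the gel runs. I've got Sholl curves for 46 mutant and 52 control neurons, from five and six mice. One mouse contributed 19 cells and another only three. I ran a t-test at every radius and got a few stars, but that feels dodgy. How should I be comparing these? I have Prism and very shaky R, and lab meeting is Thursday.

Use the mouse as your unit, so n is five and six. Cells from one animal aren't independent, and testing every radius invites false positives.

For Thursday, calculate each neuron's area under the Sholl curve and run Prism's nested t test, with one subcolumn per mouse. It handles the unequal cell numbers. Report the difference and its confidence interval.

To compare shapes, average each mouse's cells into one curve and run a two-way repeated-measures ANOVA with the Geisser-Greenhouse correction, looking at the genotype by radius interaction. Enter zeros, not blanks, beyond each neuron's reach, and use Šídák correction for any individual radii.

Plot the eleven mouse curves behind the group means, and check whether the conclusion survives without the three-cell mouse. You won't need R.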